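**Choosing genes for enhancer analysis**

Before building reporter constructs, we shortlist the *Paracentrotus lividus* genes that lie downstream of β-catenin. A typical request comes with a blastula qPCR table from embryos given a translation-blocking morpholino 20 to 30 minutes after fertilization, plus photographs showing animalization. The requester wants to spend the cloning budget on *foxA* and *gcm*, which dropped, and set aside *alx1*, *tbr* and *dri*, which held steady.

About 20 minutes of β-catenin translation after fertilization is enough to activate skeletogenic genes at near-control levels, and morpholinos leave that protein intact.

1. Keep the three unchanged genes listed, because this table cannot exclude them.
2. Repeat with injection before fertilization, alongside later-blocked siblings and controls, to remove the earliest input. Photographs cannot substitute, since either timing animalizes embryos.
3. Shortlist from the egg injections, where skeletogenic expression should disappear. This establishes dependence, though not direct regulation.

The window is inferred from photorelease, so use the siblings to confirm it for injection.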